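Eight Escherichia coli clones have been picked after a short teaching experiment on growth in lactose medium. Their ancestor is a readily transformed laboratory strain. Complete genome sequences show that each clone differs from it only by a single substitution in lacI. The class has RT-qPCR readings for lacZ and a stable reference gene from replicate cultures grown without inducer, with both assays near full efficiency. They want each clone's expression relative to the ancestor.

A transcript starting at N copies reaches the detection threshold T when N × 2^Cq = T. Hence N is proportional to 2^(−Cq). Dividing by the reference transcript cancels RNA input, leaving a quantity proportional to 2^(−ΔCq), where ΔCq is the target Cq minus the reference-gene Cq. Dividing again by the ancestor's value gives:

Relative expression = 2^[−(ΔCq of clone − ΔCq of ancestor)].

The calibrator appears in every denominator, so anything peculiar to it shifts every ratio. This matters when an easily transformed strain lacks a restriction-modification system that the test isolates carry, and that system's methylation alters the target's transcription. If methylation multiplies expression by M, every carrier's ratio includes M.

These clones, however, differ from their ancestor only in lacI. They share its restriction-modification systems, so there is no difference in carriage to introduce such a factor.

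The class should therefore use the ancestor as planned. Average ΔCq across each strain's independent cultures, apply the formula, and estimate uncertainty from variation between cultures. No methylation screening is needed.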